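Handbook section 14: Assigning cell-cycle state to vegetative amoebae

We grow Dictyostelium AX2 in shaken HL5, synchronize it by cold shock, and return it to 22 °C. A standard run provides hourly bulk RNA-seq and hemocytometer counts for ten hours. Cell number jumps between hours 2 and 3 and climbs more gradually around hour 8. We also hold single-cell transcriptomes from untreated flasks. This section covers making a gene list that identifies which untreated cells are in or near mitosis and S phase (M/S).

1. **Provisionally label hours 5–7 as M/S and hour 3 as the G2 reference.** Transcripts peak before cells visibly divide. The M/S markers of untreated cells tend to crest ahead of the second division and drop by hour 8, while growth genes are already peaking at hour 3. Comparing hours 2–4 with 6–8, as the counts invite you to do, can therefore reverse the signature. This choice matters most.

2. **Omit hours 0–2 from the contrast.** The first division is more synchronous, but few normal M/S markers rise before it.

3. **Bin genes by peak hour, using the whole series.** For each adequately detected gene, calculate 100 × normalized expression at each hour ÷ its sum over all hours. Require a maximum more than 1.5 median absolute deviations above the median, to select profiles with a peak.

4. **Cluster the untreated cells separately.** They show expression without chilling. Take markers with AUC above 0.8, and look for a cytokinesis cluster and a translation and oxidative phosphorylation cluster.

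5. **Settle the windows by overlap.** Run a hypergeometric test of each marker set against each hourly bin, with genes measured in both datasets as background. Annotation alone misleads, because hour 1 also looks mitotic.

6. **Select the genes.** Keep those that peak in the M/S window and significantly exceed the reference there.

7. **Check the direction.** The signature should rise before the second division and then fall. A list dominated by ribosomal genes suggests that you have captured growth.

8. **Interpret scores cautiously.** Roughly 30% of cells may score high, probably because late G2 is included. Glucose-deprived cells can score high while apparently stalled.

9. **Validate with a PCNA reporter where possible.** The clusters helped choose the windows, so they cannot confirm them. The timings rest on little evidence, cold-shock distortion is an untested explanation, and the classifier is unbenchmarked. Re-derive the windows whenever the strain, medium or synchronization changes.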